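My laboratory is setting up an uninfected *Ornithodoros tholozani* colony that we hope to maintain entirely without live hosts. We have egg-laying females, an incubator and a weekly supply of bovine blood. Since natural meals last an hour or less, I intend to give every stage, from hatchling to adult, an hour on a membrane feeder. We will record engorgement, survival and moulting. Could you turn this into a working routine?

The detail that matters is that your schedule includes hatchlings. These larvae seem too small to attach and feed through a membrane, so the colony could stall at its first meal. Feed them by overnight immersion.

Keep them in darkness at 25°C and 80% relative humidity until they are 14–32 days old. Transfer five into a 1.5 mL conical tube containing 100 µL of heparinized bovine blood, at most a week old and PCR-negative for *Borrelia*. After a night in a 35°C water bath, remove the blood, wash three times with phosphate-buffered saline, and dry on tissue. Return engorged larvae to the incubator in individual tubes, with two lid holes covered inside by breathable tape. Retry unfed larvae a week later.

Allow for losing roughly one larva in ten. These settings may not be optimal, so record hours and outcomes for a few tubes and expand once nymphs appear.

Keep your hour-long Parafilm meals, at 37°C, for nymphs and adults, perforating the film with a 23-gauge needle for first-stage nymphs.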